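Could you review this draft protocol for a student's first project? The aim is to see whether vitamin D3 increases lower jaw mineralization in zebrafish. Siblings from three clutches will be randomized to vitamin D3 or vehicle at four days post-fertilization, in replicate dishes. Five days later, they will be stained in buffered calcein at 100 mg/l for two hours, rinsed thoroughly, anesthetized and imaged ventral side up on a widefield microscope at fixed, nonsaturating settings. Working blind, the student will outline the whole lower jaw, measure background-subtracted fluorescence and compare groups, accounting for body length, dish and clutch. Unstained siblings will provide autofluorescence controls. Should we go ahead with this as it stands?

The comparison requires that a difference in jaw fluorescence reflect a difference in mineral, so the first consideration is whether the stain changes what it measures. Calcein chelates calcium, and 100 mg/l is about 0.16 mM. Prolonged exposure could affect mineral deposition, but here it lasts two hours at the end of a five-day treatment and is the same in both groups. Its acidity is handled by buffering. Anesthesia comes after labeling and is too brief to alter the skeleton, while any effect of the solvent is shared by the vehicle group.

The next consideration is light from other sources. Larvae swallow calcein, and the gut can remain bright after rinsing, but it lies well behind the jaw. Widefield imaging collects some blur from neighboring cranial bones, although ventral mounting puts the jaw nearest the viewing side and background subtraction limits the diffuse contribution. Unstained siblings reveal autofluorescence, and fixed, nonsaturating settings keep intensities comparable.

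Much of the lower jaw is still cartilage at nine days, but dermal bone, including the dentary, has begun to mineralize, so there is signal to measure. Outlining the whole jaw anatomically also avoids selecting only the bright pixels. Calcein labels accessible mineral and does not give an absolute calcium mass, but more extensive or brighter labeling is a reasonable measure for the stated aim.

Finally, vitamin D3 could change overall growth, making a larger jaw look like a specific increase in mineralization. Accounting for body length addresses that. Randomization within clutches, replicate dishes and blind outlining cover family differences, shared dish conditions and observer bias.

None of these risks is likely to create or conceal a meaningful treatment effect. The protocol is suitable for a first project and should go ahead as it stands.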